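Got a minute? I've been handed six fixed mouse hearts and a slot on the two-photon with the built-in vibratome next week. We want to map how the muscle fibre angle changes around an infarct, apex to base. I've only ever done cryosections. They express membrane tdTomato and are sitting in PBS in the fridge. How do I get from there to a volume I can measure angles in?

I'd embed them in agarose, image short-axis sections, and extract angles by structure tensor analysis. Membrane tdTomato outlines the myocytes, so you need no staining, sucrose or freezing. Pilot one heart first.

1. Keep them dark, in PBS with 0.02% azide. If fixation was brief, postfix overnight in 4% PFA at 4 °C, since soft tissue cuts badly.
2. The day before, trim the atria, rinse out clots and blot dry. Embed in 4 to 5% oxidised agarose and crosslink with borohydride using the facility's recipe, which helps stop tissue pulling out. Fill the ventricles with agarose too, to support the thin infarct wall. Before the block sets, mix in spherical fluorescent agarose beads for alignment, wide enough to span several cuts and ideally a few hundred per plane.
3. Mount with the long axis vertical and the apex up. Start with 50 µm cuts at about 0.3 to 0.5 mm/s, slowing down if the scar drags.
4. Excite near 1040 nm if available, or try 920 to 950 nm. Collect red fluorescence, plus second harmonic signal at half the excitation wavelength for scar collagen, if the filters allow.
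5. Use roughly 1 µm pixels and optical planes 2 to 5 µm apart, starting just below the cut surface and spanning each cut's thickness. One plane per cut won't resolve fibre inclination. If deep planes are dim, cut thinner.
6. Time a few sections and extrapolate, because dense sampling can take days and around a terabyte per heart. If that's too much, take dense stacks every 250 to 500 µm and single planes elsewhere.
7. Stitch and correct illumination. Check for sideways drift, which can bias angles measured across cuts even when neighbouring sections overlay well. Each bead's centre should stay put with depth. If they shift together, fit all section offsets from them by least squares and subtract those. Then resample to isotropic voxels. Compute the 3D structure tensor over about 30 to 50 µm. The eigenvector with the smallest eigenvalue follows the fibres.
8. Report helix angle against wall depth, masking scar and vessels. Remote wall should run from roughly +60° at the endocardium to −60° at the epicardium, which is a useful check.

If the scar won't cut cleanly, clearing and light-sheet imaging is your fallback, so keep the other five intact until the pilot works.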